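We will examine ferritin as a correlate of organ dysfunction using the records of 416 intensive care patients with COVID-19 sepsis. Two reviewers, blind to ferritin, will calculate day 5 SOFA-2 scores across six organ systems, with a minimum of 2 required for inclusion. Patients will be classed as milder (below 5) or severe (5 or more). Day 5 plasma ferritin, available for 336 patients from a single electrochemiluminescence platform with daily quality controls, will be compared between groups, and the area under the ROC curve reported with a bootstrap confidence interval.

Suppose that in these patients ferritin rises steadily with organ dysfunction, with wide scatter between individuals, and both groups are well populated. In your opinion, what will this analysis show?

Ferritin will be higher in the severe group, with considerable overlap between groups, and the area under the ROC curve should show modest to moderate discrimination, most likely with a confidence interval that excludes 0.5.

If ferritin climbs steadily with organ dysfunction, patients scoring 5 or more will tend to have higher values than those scoring 2 to 4. Wide individual scatter will keep the area well short of 1, although its exact value cannot be predicted. With 336 patients and two well-populated groups, the interval should extend roughly 0.05 to 0.06 on either side.

Could dividing the score at 5 give a misleading association? That would matter if the threshold were picked to maximise separation, if one group were tiny, or if the relationship reversed along the scale. Here the threshold is fixed beforehand, both groups are substantial and the trend runs one way. Splitting loses some information but preserves the direction. The analysis will fairly identify day 5 ferritin as a correlate of concurrent organ dysfunction.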